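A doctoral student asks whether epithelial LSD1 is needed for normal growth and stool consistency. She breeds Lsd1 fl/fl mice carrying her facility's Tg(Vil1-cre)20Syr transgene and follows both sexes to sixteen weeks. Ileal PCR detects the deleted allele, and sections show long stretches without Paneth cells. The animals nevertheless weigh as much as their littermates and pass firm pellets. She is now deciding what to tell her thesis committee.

**1. What is the natural first move, and why does it fall short?**

Most people would accept the PCR as validation and report that LSD1 is dispensable for growth. However, a mixture of mutant and normal tissue also gives a deletion band. Her driver, the constitutive Robine line, tends to leave about 10-40% of the epithelium LSD1-positive. Those patches probably support the animal through absorption and secreted factors. She can claim only that partial loss is tolerated.

**2. How should she rebuild the experiment?**

Above all, she should switch to JAX 021504, with which complete Lsd1 deletion brings poor growth and, usually, diarrhea. She mates it to fl/fl mice and backcrosses Cre-positive fl/+ progeny to fl/fl. One pup in four should be a knockout, and one in four a Cre-negative fl/fl control.

Before scaling up, she stains duodenal, jejunal, ileal and colonic Swiss rolls from several knockouts for LSD1, confirming that the stroma stains. For every segment of every mouse, she calculates:

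Escape = LSD1-positive crypts / crypts scored.

With no established safe level, she needs values near zero, and recurring patches call for another driver. Weighing begins by day 14 to catch the transition to solid food. At necropsy she repeats the count and adds a lysozyme stain, because surviving Paneth cells suggest escape.

**3. How can she test the interpretation?**

She can give adult Villin-CreERT2 floxed mice and their controls 2 mg of tamoxifen by gavage on five consecutive days, verify that deletion independently, and wait at least four weeks for existing Paneth cells to disappear. She should expect slower weight gain but less diarrhea, so this cannot replace lifelong deletion.

Findings differ among laboratories, and strain differences could contribute to the apparent masking. She should check by comparing escape and growth under both constitutive drivers in her own facility.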